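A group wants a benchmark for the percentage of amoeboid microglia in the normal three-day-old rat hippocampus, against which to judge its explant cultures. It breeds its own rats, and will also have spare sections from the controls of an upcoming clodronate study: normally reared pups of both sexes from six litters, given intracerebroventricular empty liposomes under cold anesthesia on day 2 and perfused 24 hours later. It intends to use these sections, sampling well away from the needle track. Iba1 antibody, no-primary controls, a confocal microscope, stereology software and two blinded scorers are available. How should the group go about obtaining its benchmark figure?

A two-day-old rat's ventricles hold a volume on the order of microliters, so even an injection of one or two microliters is a substantial addition. It carries an enormous number of lipid particles relative to the phagocytes nearby, and cerebrospinal fluid distributes them within minutes to hours. The hippocampus forms part of the ventricular wall and is only about a millimeter thick. Sampling away from the needle track avoids the local wound, but much of the sampled tissue will still lie within a few hundred micrometers of an exposed surface.

Empty liposomes lack clodronate, but they are still engulfed, and microglia can retract their processes within hours of a phagocytic or injury signal. Perfusion at 24 hours falls well within the likely duration of such a response, with cold anesthesia adding another possible disturbance. Amoeboid cells are normally present at this age, yet that background is not necessarily large enough to swamp the effect. If the true figure were 20%, rounding up of just one in ten remaining cells would raise it to 28%. The actual shift could be smaller, but these sections cannot reveal its size because every pup had the procedure. An inflated benchmark would make activated explants look reassuringly normal.

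The other risks are well covered. Six litters and both sexes give reasonable biological replication, no-primary controls reveal nonspecific secondary staining, and blinded stereology limits sampling and scoring bias. None of these removes a shift shared by all the animals. Meanwhile, a group that breeds its own rats can obtain untouched tissue for about a dozen pups and a few days of processing, with the same scoring effort it already planned.

The group should take its benchmark from untreated pups, using one male and one female from each of about six litters, left with their dams until perfusion on day 3. It should count Iba1-positive cells stereologically with the same morphological criteria used for the explants, and report the mean percentage with its variation between litters.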